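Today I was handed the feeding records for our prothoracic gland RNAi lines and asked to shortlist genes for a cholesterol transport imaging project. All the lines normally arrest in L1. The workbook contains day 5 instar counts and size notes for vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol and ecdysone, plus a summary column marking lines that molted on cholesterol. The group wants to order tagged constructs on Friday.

My shortlist depends on which lines really have a supply defect, and the summary column cannot tell me that. A gland with many enzymes turned down can still use extra cholesterol to get most larvae into L2. I could end up ordering transport constructs for a transcriptional regulator.

I will return to the raw counts and take the L3 fractions. For every precursor, I need its increase over vehicle divided by ecdysone's increase over vehicle. Lines with few L3s on ecdysone stay unclassified.

Cholesterol values near one, allowing for replicate spread, earn a provisional place. I then want to see those animals finish development, with npc1a knockdown alongside as my reference. A sudden rise at a later compound sends the line to a list of conversion defects. Small L2s on cholesterol, with progressively better rescue downstream, suggest that the whole pathway is low.

That last interpretation rests on few knockdowns, and unequal uptake could mimic it, so I will request ring gland enzyme transcripts. Friday's order should cover only lines with complete cholesterol rescue.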